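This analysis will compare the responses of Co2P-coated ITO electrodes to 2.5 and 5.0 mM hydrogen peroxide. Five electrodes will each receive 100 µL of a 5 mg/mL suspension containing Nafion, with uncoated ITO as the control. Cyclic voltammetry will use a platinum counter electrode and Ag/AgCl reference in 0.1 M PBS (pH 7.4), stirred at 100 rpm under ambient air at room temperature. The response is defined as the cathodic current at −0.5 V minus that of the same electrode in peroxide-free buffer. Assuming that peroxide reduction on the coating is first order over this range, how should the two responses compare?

Each electrode will serve as its own reference, with its peroxide-free current subtracted from its current at each concentration, using the same scan rate and sweep direction. For a first-order reaction at fixed potential and stirring, the remaining current is proportional to the bulk peroxide concentration. This holds whether the rate is set by the catalyst, by transport through the solution and film, or by both, because each of these steps is linear in concentration.

The buffer is open to air, so oxygen may also be reduced at −0.5 V. Air-saturated buffer holds roughly 0.25 mM oxygen, a tenth of the lower peroxide concentration, although its faster diffusion and uptake of up to four electrons could make it a noticeable part of the raw current. However, it is also present in the blank, under the same stirring, so the subtraction removes it. To distort the comparison, the oxygen current would have to change substantially when peroxide is added. Competition for catalytic sites should be slight in a first-order regime, where the surface is far from saturated, and any oxygen formed by peroxide decomposing on the coating would scale roughly with the peroxide itself. Working in air should therefore leave the ratio essentially unchanged.

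The five electrodes will probably differ in absolute current, because drop-cast films vary in active area and thickness. Those differences cancel when the 5.0 mM response is divided by the 2.5 mM response on the same electrode, so the result will be reported as the mean and standard deviation of the five ratios. Uncoated ITO should give much smaller responses and will show how much of the signal is due to the coating.

The background-subtracted cathodic response at 5.0 mM should be about twice that at 2.5 mM.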